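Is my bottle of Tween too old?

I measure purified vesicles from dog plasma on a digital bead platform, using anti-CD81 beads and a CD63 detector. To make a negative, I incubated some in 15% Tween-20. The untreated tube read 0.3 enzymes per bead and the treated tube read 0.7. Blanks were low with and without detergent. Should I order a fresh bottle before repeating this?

Your bottle is probably fine. That much Tween-20 can raise this signal, most likely because each vesicle yields several fragments that both antibodies still bind. A negative requires separating the two markers.

Take a fresh, detergent-free aliquot and sonicate it, chilled, for 20 minutes. Compare equal inputs using (sonicated − blank)/(untreated − blank), and look for a value close to zero. This isn't established across species or instruments, so sample at 0, 5, 10, 20 and 30 minutes initially, then keep the shortest duration that bottoms out near background.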